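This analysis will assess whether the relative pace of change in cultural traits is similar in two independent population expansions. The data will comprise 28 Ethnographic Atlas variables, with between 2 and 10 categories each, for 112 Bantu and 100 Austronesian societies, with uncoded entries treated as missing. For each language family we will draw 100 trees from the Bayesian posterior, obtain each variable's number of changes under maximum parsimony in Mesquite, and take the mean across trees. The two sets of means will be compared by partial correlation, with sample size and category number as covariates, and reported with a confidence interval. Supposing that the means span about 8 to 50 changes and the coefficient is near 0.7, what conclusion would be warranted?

The first thing I would weigh is that parsimony misses reversals and repeated changes. Your trees have roughly 200 branches each, so 8 to 50 changes means about 0.04 to 0.25 inferred changes per branch. Little should be hidden at the slow end, whereas the fast end could be undercounted substantially, perhaps twofold or more. That mostly compresses the scale and shuffles neighbouring fast traits. To overturn the broad ordering, traits scoring 10 would often have to change more than traits scoring 40, which is unlikely.

A related concern is that counts have a ceiling set by category frequencies. As rough figures for 100 societies, a completely scrambled binary trait would score a little over 30 if evenly split, but only about 10 if split 90 to 10. Five equally common categories would give 55 to 60. Your highest counts may therefore be near saturation, and your covariates do not fully remove shared imbalance in the coding. However, one category dominating an expansion is also what slow change from a common ancestor produces. For imbalance to explain the whole result, many low-scoring traits would have to flicker rapidly in and out of rare states in both families. That is less plausible than persistence, and shuffling states across the tips would identify any individual traits indistinguishable from saturation.

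With 28 variables and two covariates, a coefficient of 0.7 has a rough 95% interval of 0.43 to 0.86, somewhat wider if related variables carry overlapping information. You could conclude that traits that changed relatively often among Bantu societies also tended to do so among Austronesian societies, with about half the adjusted variance shared. This supports a broadly similar relative pace of change. It does not establish equal absolute rates, a precise order among the fastest traits, or the cause of the similarity.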